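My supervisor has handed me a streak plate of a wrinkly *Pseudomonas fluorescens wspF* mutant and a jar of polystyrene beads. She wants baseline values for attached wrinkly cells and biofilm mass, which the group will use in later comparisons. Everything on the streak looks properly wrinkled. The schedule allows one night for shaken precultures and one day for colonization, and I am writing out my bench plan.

The colonies I eventually count will come from two rounds of competition in liquid. Throughout both, wrinkly cells pay for extra matrix, and any suppressor mutant that stops paying can pull ahead. That is the likely reason a clean streak can yield a mixed harvest, and attachment will not purify it. Perhaps a third of the colonies will be smooth. Support for that figure is slim, so I cannot use it as a correction factor.

Above all, then, I must measure the smooth share going in and coming out.

1. I will pick at least three wrinkly colonies and give each just one overnight.
2. I will disperse each culture, starting with sonication at 30% amplitude for 10 seconds and checking clumping and survival. Sampling around clumps could favor smooth cells.
3. I will plate every inoculum, then dilute it 1:100 into a tube with two beads and shake for 24 hours at 28°C.
4. I will vortex one bead, check for remaining aggregates that would depress the wrinkly count, and plate dilutions.
5. On both sets of plates, I will tally the two forms against ancestor colonies grown for the same time.
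6. The second bead will get 15 minutes in 0.1% crystal violet, three washes, elution in 95% ethanol, and a reading at 590 nm.

Each form's colony-forming units (CFU) per bead equal its colonies × dilution factor × recovery volume / plated volume. My supervisor will get total CFU, wrinkly CFU, and both values of smooth / (smooth + wrinkly) for every replicate.

I will restreak smooth colonies to test heritability. If we need their origin, sequencing will show whether they retain the founding mutation, as suppressors would. I must also tell her that stain and CFU need not agree, and that a mixed baseline cannot show how a pure wrinkly population performs.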